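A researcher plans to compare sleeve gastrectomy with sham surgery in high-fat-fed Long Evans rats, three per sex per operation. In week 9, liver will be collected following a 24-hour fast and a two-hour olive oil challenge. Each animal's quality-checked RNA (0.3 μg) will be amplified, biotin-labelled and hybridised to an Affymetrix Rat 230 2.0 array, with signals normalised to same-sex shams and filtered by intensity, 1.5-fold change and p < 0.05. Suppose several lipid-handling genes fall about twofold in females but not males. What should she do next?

I first wonder whether processing the RNA could manufacture this pattern. Amplification and biotin labelling favour some transcripts, and probes can cross-hybridise, but these biases largely cancel when the same probe set is compared between equally treated samples. Screening matters more: roughly 31,000 probe sets with three rats per group will yield some chance hits, and one unusually high female sham affects every female ratio. Several functionally related genes falling twofold are more persuasive than one, although co-regulated genes can move together in an odd animal. I would treat them as credible candidates.

Then I think about the olive oil, which supplies fatty acids that regulate hepatic transcription just as a long fast has switched on fat oxidation. Sleeve surgery speeds gastric emptying, so an equal dose need not mean equal liver exposure at two hours. That could contribute, but it would be a real consequence of surgery, and both sexes receive the same challenge. It limits the finding to this nutritional state without invalidating it.

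Finally, I consider what the filter does to the males. A 1.4-fold fall, or a noisy twofold one, would be recorded as no change. With three per group that could easily happen, so I need their actual effect sizes before calling the response female-specific.

Her next step should be to confirm the candidates by RT-qPCR on unamplified RNA from all four groups, preferably including additional animals, with reference genes shown to be stable across sex and surgery. She should test the sex-by-surgery interaction directly. I expect the larger female decreases to hold, perhaps somewhat reduced. If they do, liver and plasma triglyceride measurements would begin to show whether lipid handling changes too.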